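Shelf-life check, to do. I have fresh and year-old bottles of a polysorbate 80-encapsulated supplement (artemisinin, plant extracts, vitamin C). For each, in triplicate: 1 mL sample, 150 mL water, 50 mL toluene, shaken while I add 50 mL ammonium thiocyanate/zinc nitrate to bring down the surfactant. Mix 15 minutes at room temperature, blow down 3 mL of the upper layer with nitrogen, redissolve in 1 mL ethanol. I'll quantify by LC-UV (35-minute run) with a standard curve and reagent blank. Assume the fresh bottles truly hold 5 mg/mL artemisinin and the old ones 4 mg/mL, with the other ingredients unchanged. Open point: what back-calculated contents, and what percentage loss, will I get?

Each 1 mL sample contains 5 mg of artemisinin if fresh and 4 mg if old. Artemisinin is poorly soluble in water and strongly favours toluene, so once the surfactant is precipitated, nearly all of it should enter the 50 mL upper layer. That gives 0.10 and 0.08 mg/mL. A 3 mL portion holds 0.30 or 0.24 mg, so the final ethanol solutions will be about 0.30 and 0.24 mg/mL. Multiplying by 50/3, or 16.7, converts these back to bottle contents.

Could vitamin C reduce the peroxide once the micelles are broken? To matter, it would have to react appreciably within about 15 minutes at room temperature. The endoperoxide reacts slowly with ascorbate alone, and rapid cleavage generally needs ferrous iron or heme. The zinc added here is not redox-active. The sample is also diluted about 200-fold in the aqueous phase, where vitamin C remains while artemisinin moves into toluene. Taking off the upper layer then separates them before concentration and the LC run. Any loss by this route should be negligible.

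Both sets of bottles have the same matrix and receive the same workup, so a small proportional extraction loss would lower both contents slightly and cancel in their ratio. The triplicates will show the scatter, which at a rough few percent would be well below the difference between the bottles.

I should get about 5 mg/mL for the fresh bottles and 4 mg/mL for the old ones, a loss of (5 − 4)/5, or about 20% over the year.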